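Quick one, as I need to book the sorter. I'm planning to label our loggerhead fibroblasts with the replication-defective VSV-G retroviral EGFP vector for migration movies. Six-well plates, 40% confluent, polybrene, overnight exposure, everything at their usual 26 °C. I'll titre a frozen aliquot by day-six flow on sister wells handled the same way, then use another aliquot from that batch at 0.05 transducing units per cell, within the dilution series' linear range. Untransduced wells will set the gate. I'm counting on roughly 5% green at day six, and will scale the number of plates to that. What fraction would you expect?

What does the arithmetic give? At 0.05 transducing units per cell, the Poisson chance of at least one hit is about 4.9 percent. Is there a reason turtle cells would miss that?

Could they restrict the vector, or express it poorly at 26 °C? They could. Slow division would also hamper a vector that needs mitosis. But where does the titre come from? It comes from the same cells, at the same temperature, read on the same day. Losses in entry, integration and expression are already counted in the unit. They would change the volume you need, and leave the expected fraction alone.

What are the cells doing over those six days? They divide, condition the medium and crowd each other. Does that dilute the label? An integrated vector passes to both daughters, so it shouldn't. Any silencing or growth penalty also happens in the sister wells. Could green cells infect their neighbours? The vector is defective. Rescue by an endogenous retrovirus seems remote, and the titration would include that too.

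Could the green be false? EGFP protein carried in with the particles should have largely faded by day six, especially at this low dose. Fibroblasts can grow more autofluorescent as they age or crowd, but your untransduced wells cover that.

Does anything differ between the titration and the real run? Both use a frozen aliquot from one batch, so thaw losses should match. The plate format, density and exposure match too. The dose lies in the linear range, so you aren't extrapolating. Adding plates changes nothing within a well.

I expect about 5 percent green at day six, and I'm fairly confident of it. Ordinary counting and pipetting error might move that by a point or two. Scale the plates as planned and book the sorter.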